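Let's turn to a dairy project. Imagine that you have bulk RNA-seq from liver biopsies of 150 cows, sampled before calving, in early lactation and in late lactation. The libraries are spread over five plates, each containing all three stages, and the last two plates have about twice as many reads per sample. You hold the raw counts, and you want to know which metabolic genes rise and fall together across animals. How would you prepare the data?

The usual approach is to apply one scale factor per sample and glance at a PCA plot, but that factor only suits genes whose counts are proportional to library size. In human tumours, many are not. Genes that rise faster stay undercorrected, and flat genes acquire a downward trend, even when the first two components look clean. Tumour cohorts pooled across periods of very different library size then show false correlations and lose real ones.

For cow liver, neither the size of those errors nor the benefit of correction is established, so you begin by checking. Take each gene's scaled values and compute their Spearman correlation with raw library size. Note how widely the coefficients spread. Now shuffle library sizes among the cows, recompute, and repeat many times. A real spread wider than nearly all the shuffles tells you that expression depends on library size or something travelling with it.

If you see that, the correction recommended for tumours, RUV-III with pseudo-replicates, is something to try. It estimates library-size and batch variation together and subtracts them gene by gene. Start with log raw counts. Use lactation stages as your roughly homogeneous groups, and choose control genes that reflect unwanted variation but little biology. Wherever a plate has at least two or three cows at one stage, average them, and treat that stage's averages as replicates across plates. Where a plate has at least 12 at one stage, you can also pair the average of the three largest libraries with that of the three smallest.

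Try several numbers of factors, repeating the shuffle check and looking at the known differences between stages. Adopt a corrected version only if dependence falls and those differences survive. And if the original check shows nothing unusual, carry on with the scaled values, reviewing your leading pairs plate by plate.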